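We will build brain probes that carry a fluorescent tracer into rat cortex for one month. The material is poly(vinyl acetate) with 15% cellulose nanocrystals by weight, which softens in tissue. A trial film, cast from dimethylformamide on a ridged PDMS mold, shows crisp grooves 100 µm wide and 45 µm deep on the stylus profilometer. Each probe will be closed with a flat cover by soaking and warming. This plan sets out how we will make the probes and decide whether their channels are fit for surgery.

The primary outcome will be channel height in cross-sections cut after bonding. Profilometry cannot serve, because a simply cast and peeled film copies its mold well and then loses half to three quarters of its depth during sealing. Our grooves could end up only about 10–20 µm deep. We will therefore press each film before it leaves the mold.

1. We will remake the mold with ridges about 50 µm wide. The wet composite is soft enough for roof and floor to stick together, so a 100 µm channel can close in tissue even after pressing.
2. We will cast the dispersion and dry it under vacuum at 60 °C for one week.
3. With the film still on its mold, we will press both between PTFE sheets at 90 °C for one hour. No pressure is established, so we will use the lowest at which test pieces survive bonding. Slightly shallower grooves are acceptable.
4. We will cool and demold. Brittle films will be softened with water droplets, then redried under vacuum at 60 °C for 30 minutes.
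5. Covers will be pressed likewise on their flat casting slabs.
6. Both layers will soak overnight in deionized water at 20 °C, then be aligned and bonded at 50 °C for 15 minutes.
7. We will section spare probes and enter their height h and width w in ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L and flow rate Q. The estimate is rough for distorted channels.
8. We will push air through every probe under water and accept only those that bubble solely at the outlets.

Evidence for lasting flow at 50 µm is limited, and the safe width depends on depth, cover thickness and wet stiffness. We will therefore check flow throughout the month and section the probes on retrieval.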